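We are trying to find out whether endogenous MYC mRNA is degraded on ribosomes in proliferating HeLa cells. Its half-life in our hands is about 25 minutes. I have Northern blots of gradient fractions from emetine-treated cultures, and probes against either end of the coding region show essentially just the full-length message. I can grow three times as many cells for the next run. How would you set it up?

Give actinomycin D at 5 µg/mL for one half-life, about 25 minutes, then add emetine at 100 µg/mL for ten minutes before harvesting. Extra cells would leave the proportion of fragments unchanged, because transcription keeps replenishing intact MYC. The pause sacrifices about half of that intact RNA while enriching molecules already being degraded. Look for shorter polysomal species recognized only by your 3′ probe. This timing is not established for MYC, so include a shorter pause and emetine alone, and verify that the polysome profile holds steady.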